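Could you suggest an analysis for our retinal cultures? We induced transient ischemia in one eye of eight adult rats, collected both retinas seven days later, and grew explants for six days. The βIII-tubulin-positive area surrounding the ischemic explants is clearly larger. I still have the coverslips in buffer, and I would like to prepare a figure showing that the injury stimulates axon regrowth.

First establish how much of that area is axonal. Injured retina releases more migrating astrocytes and Müller cells, and your antibody will label some of them. That alone could produce your difference.

1. Restain the coverslips for GFAP and nuclei, and image each full perimeter.
2. Have a blinded observer count slender, continuous fibers that are tubulin-positive and GFAP-negative at 200 µm from the tissue. Make this your main figure.
3. Inspect overlaps in confocal sections. Axons often follow glia, so subtracting the GFAP channel would particularly penalize your ischemic group.
4. Average about five to eight attached, similarly sized explants per retina, and pair the eyes by rat.
5. Divide your original signal into axonal, glial, and ambiguous portions. Check whether the axonal difference survives both with and without the ambiguous portion, and whether the counts agree.

If restaining fails, give provisional counts of clearly traceable fibers, and say that the larger area may reflect axons, glia, or both. Real regrowth remains possible, although these cultures cannot establish it in vivo.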